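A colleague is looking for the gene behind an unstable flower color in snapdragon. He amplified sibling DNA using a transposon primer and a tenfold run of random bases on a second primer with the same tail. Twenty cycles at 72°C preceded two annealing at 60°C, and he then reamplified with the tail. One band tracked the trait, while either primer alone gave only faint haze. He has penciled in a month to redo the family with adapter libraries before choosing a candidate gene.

The customary move is to distrust single-tail products and start again with ligation and nesting, but that judges background by the number of possible binding sites and ignores how seldom they are used. His hot cycles enriched transposon flanks, each of which then needed one inefficient random priming. Unrelated DNA needed two, with only two cycles available. If the priming probability is p, signal falls with p and background with p². His controls fit this picture, so the band is probably a junction.

He should clone it now, because its matching ends prevent direct sequencing with the tail primer. The read should continue from the transposon primer through the remaining element and into new sequence. This also tests the approach, whose support comes from one laboratory's maize work. He can then map the flank and genotype the family with a flank primer and an element primer. Cosegregation would make the neighboring gene a candidate.

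If he needs more product, he should pool replicate reactions. Adding cycles at 60°C would weaken the main safeguard against background.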